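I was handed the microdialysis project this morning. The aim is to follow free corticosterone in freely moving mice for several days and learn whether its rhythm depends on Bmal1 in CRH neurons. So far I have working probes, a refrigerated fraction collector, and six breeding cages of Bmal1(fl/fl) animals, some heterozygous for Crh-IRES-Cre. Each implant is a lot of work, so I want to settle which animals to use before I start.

I should breed Crh(Cre/Cre); Bmal1(fl/fl) mice for implantation. A single Cre copy leaves BMAL1 in paraventricular CRH neurons, so even perfect dialysis would show a misleadingly normal rhythm. I will intercross my carriers and assay both Crh alleles to find the homozygous quarter. My worry about the insertion is best answered by Crh(Cre/Cre); Bmal1(+/+) controls, which must look normal for me to continue. Since the evidence is slim and other labs' findings vary, I will first compare CRH and BMAL1 co-staining in floxed mice at each dosage.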